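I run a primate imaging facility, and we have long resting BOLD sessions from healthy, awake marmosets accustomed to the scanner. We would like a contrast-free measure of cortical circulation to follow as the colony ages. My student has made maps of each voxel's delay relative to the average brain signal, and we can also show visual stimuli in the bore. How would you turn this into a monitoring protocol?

The customary approach treats delay as blood transit time, which overlooks how long local vessels take to respond. In healthy human cortex, response timing varies by seconds and most likely outweighs arrival differences. Even the human findings are disputed, and marmoset timing may differ, so validate your measure first.

Start with synchronous stimulation, using a full-field reversing checkerboard for 6 seconds followed by 24 seconds of rest. Find each voxel's shift maximizing correlation with the activated area's mean. For resting runs, filter to 0.01–0.1 Hz and use the gray matter mean. Upsample both to 0.2 seconds, search ±6 seconds, and discard peaks below about 0.3, confirming that threshold with an autocorrelation-adjusted null. Correlate the centered maps, then test Fisher-transformed values across animals.

If they agree, the pattern needs no traveling signal, and you should track it as probable hemodynamic response timing. Expect similar delays inside individual networks, even after global regression. Arterial disease in older animals could lengthen both arrival and response, which lag alone cannot distinguish.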